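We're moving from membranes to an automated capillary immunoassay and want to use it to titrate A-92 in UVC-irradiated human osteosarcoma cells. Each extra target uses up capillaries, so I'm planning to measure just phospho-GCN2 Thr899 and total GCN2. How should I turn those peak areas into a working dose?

Add phospho-eIF2α (Ser51) and total eIF2α, and run every dose with and without UVC. In irradiated U2OS cells, A-92 prevents the GCN2-dependent eIF2α response at a dose that barely lowers Thr899. Changing detectors won't fix that, and your panel could lead you to overdose.

Experience differs from lab to lab, so compare the curves yourself. Seeing them drop together would persuade me that Thr899 alone is enough. Otherwise, start at the lowest dose that prevents the rise in phosphorylated over total eIF2α without lifting that ratio in unirradiated cells.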